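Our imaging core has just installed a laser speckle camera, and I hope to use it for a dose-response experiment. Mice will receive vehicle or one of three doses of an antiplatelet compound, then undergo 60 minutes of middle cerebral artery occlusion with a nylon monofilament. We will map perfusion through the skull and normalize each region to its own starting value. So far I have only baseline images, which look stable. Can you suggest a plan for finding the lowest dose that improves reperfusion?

The standard choice would be an untreated monofilament, but it could flatten your dose-response curve. Its blockage is largely mechanical, and perfusion can rebound to four-fifths of baseline or more without any drug. Every dose then meets the same ceiling, whichever instrument measures it.

Use collagen on the tip to encourage platelet thrombosis that outlasts removal.

1. Heat-blunt, mark and disinfect 6-0 nylon before it touches collagen.
2. Immerse the end repeatedly in aggregometry-grade fibrillar collagen at 1 mg/ml, and let it dry in air.
3. Weigh a batch before and after, adjusting the dipping until each filament carries about 5 µg. Use that procedure for all dose groups.
4. Verify tip size, insert the filaments dry, and leave heparin out.

Controls may now stall at around 35–40% of baseline. This is a tentative expectation based on Doppler measurements, so check it with your camera in vehicle mice, using size-matched coated and untreated tips. Image the same region for an hour after removal, and calculate group sizes from that variability. Support any apparent effective dose with swelling-corrected infarct volumes and neurological scores at 48 hours.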